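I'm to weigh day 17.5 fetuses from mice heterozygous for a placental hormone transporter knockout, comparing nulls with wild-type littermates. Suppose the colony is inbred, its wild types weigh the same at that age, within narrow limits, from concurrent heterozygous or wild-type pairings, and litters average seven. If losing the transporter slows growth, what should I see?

My controls share a womb with the mutants, and a control that suffers alongside the test group shrinks the apparent effect. The supposedly inactive compound CLR03 does this by harming serum-starved fibroblasts, making its active counterpart look weak. In Dio3 intercrosses, wild-type fetuses can themselves be delayed, possibly by altered hormone exposure, which conceals the growth phenotype.

For that to happen here, the cross would have to shift wild-type weight. But wild types from both pairings agree closely, in this colony, at this age, for this very measurement.

I should therefore see lighter nulls, with the gap fairly representing their deficit. I'll use littermate controls as planned, adjusting for sex and litter size and treating litter as a random effect.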